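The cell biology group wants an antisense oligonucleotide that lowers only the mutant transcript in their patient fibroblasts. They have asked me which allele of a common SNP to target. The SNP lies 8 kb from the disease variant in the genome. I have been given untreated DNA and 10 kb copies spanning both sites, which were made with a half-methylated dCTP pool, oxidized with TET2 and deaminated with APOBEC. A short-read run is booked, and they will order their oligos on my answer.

Enzymatically converted DNA of this length can resist amplification with normal nucleotides and still amplify well when 5-methyl-dCTP is present. That matters for the oligo order, because only intact molecules connect the SNP to the disease variant. A routine PCR could leave me with no linkage, and a guess could silence the healthy allele.

So the methylated nucleotide goes into my PCR mix, even though it was already used to make the copies. Its pairing partner is still G, which keeps each molecule's identifying marks readable.

First I need a long-range enzyme that tolerates both uracil and the analogue, and primers against sites unaffected or predictably altered by conversion. I'll assemble 50 µl with converted DNA, polymerase, 1× buffer, roughly 2 mM magnesium in total, and primers at 0.3 µM each. The nucleotides will be **5-methyl-dCTP and dCTP at 100 µM apiece**, with the other three at 200 µM apiece.

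Next I'll heat to 94 °C for two minutes and repeat a 15-second melt at 94 °C, a 30-second anneal, and a 10–15 minute extension at 65–68 °C. The melt may need strengthening for methylated DNA.

The size of the benefit isn't established, so I'll keep a plain-dNTP reaction beside it. I'll inspect both on a gel at intervals from 15 to 30 cycles and settle on the minimum that supplies enough 10 kb material. If I have to troubleshoot, the nucleotide ratio comes before the extension temperature.

Then I'll sequence to 100-fold or deeper per template, verify that about 40–60% of cytosines changed, and count the different patterns. Sequencing the untreated DNA lets me separate real variants from induced changes.

Last, I'll remove molecules that jump between haplotypes, as chimeras could point to the wrong allele. I want at least ten templates behind each haplotype to outvote individual errors. The SNP allele on the mutant consensus is the one I'll recommend targeting.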